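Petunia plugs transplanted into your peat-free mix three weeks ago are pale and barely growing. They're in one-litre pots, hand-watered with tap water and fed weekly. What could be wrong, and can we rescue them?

They're most likely short of nitrogen, and should be rescuable. Wood fibre and bark in peat-free mixes tie up nitrogen, so weekly feeding often falls short. Plants will be pale all over, oldest leaves first. Give a complete feed at 150 to 200 mg of nitrogen per litre at every watering.

If the youngest leaves are yellow with green veins, suspect iron deficiency from high pH, which is common in petunias on hard tap water. Drench with Fe-EDDHA at the label rate, rinse it off the foliage, and switch to an acidifying feed or rainwater.

Overwatering is the other possibility, because these mixes can look dry on top while staying wet underneath. Knock out a few plants. If the mix is sodden and roots haven't left the plug, wait until pots feel light before watering, and keep them at 18 to 20 °C. Discard any with brown, mushy roots.

To confirm, water three pots, wait an hour, then pour through enough distilled water to collect 50 ml. Conductivity below about 1 mS/cm points to hunger, and pH above 6.5 to iron trouble. Conductivity above about 4 calls for flushing before any more feed.

New growth should green up in seven to ten days. If it hasn't after two weeks, repot into a different mix and send us the batch number and your readings.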